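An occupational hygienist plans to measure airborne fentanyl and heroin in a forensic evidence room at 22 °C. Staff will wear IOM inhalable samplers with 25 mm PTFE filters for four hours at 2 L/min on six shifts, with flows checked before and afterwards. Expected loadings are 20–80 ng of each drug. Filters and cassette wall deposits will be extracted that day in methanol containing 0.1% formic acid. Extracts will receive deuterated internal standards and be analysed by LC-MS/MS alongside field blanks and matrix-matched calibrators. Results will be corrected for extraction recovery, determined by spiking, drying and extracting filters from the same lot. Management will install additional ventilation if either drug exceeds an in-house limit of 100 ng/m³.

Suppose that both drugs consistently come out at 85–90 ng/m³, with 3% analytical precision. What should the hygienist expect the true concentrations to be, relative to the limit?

Four hours at 2 L/min draws 480 litres through each filter, so a result of 85 to 90 ng/m³ corresponds to only about 41 to 43 ng of drug. At the limit, the filter would collect 48 ng. An uncorrected loss of 5 to 7 ng, or 10 to 15%, would therefore be enough to change the decision. The 3% precision offers no protection, because a consistent loss gives consistently low results.

Several possible errors are already covered. Flow checks guard against a wrong air volume, and including wall deposits captures dust that missed the filter. Deuterated standards and matched calibrators deal with ion suppression, blanks reveal contamination, and same-day extraction leaves little time for storage losses. PTFE filters should also capture the particles efficiently.

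The recovery correction looks as though it covers the rest, but consider what each filter has been through. The spiked filter is dried and extracted. The worn filter holds its deposit for up to four hours in a stream of room air containing moisture and traces of oxidants. Anything lost during that time is missing from the correction, and standards added to the extract cannot account for it.

Could that loss matter? Both drugs have very low volatility, but only nanograms need to disappear. Free base material, particularly fentanyl, could slowly evaporate, and any vapour already in the air would be poorly collected. Salts are far less volatile, so evaporation may be negligible if they dominate. Heroin can also hydrolyse to 6-acetylmorphine, and thinly spread drug may oxidise. These processes all lower the result, although their size depends on chemical form, particle size and humidity, and need not match for the two drugs.

The hygienist should therefore expect the true concentrations to be higher than reported, and quite possibly above 100 ng/m³. The direction of any such bias is fairly certain, but whether it crosses the limit is not, so these results do not justify declining the ventilation. Before compliance is claimed, recovery should be measured on filters spiked with about 40 ng, in the forms handled, after drawing drug-free air of similar humidity through them for the full four hours.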